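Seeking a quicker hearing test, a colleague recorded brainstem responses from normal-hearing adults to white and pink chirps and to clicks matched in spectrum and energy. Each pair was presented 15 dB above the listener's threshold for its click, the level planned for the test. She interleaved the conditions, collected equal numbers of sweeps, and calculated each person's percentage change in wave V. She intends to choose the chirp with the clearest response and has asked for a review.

Her comparison is appropriate. The concern with choosing a chirp spectrum arises at high levels, around 90 dB peak-equivalent SPL, where low frequencies spread strongly into the cochlear base. A chirp then appears to put that excitation out of step with the base's own frequencies, reducing its contribution. Pink spectra aggravate the reduction and so give less benefit than white, even for wave V.

Her stimuli were only 15 dB above threshold. Excitation at that level stays close to each frequency's own place, so the strong off-frequency drive behind the loss is missing. She has no reason to discount a pink advantage if she finds one, or to add masked recordings in search of basal shrinkage.

She should proceed with 100 × (chirp − click)/click for each spectrum and bootstrap the paired difference across listeners. For the final choice, she should compare wave-V amplitude relative to residual noise at equal recording time, since that governs how quickly a response is detected. Either spectrum may win, and her conclusion will apply to normal ears at the level she tested.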